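A three-carbon linker with two reactive ends can stitch polymer chains into a network. Supply too much, though, and the material softens more readily on heating, probably because many linkers loop back on themselves instead of reaching a second chain.

Molecular biologists can overdo things too. When enriching DNA through two rounds of strand pairing, a longer first round removes more unwanted sequences, but starves the second of unpaired strands. Both procedures have a best level, beyond which effort subtracts.

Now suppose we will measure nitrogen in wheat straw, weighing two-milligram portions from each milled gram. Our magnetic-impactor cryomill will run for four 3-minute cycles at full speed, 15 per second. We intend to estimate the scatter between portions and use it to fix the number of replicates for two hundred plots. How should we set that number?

That scatter depends on fineness, and full speed is our counterpart of surplus linker or overlong pairing. Coarser powder puts fewer particles in each portion, so we might buy hundreds of extra analyses to average away avoidable noise. For straw this is conjecture. For dried root, 15 per second can double the diameter obtained at 10, for uncertain reasons, and grinding longer is no cure.

So look for an intermediate optimum before counting replicates. Mill equal loads at 8, 10, 12 and 15, checking both mean size and the coarse tail. Confirm the best rate, then tune duration. Calculate your replicates from the scatter in that final powder.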